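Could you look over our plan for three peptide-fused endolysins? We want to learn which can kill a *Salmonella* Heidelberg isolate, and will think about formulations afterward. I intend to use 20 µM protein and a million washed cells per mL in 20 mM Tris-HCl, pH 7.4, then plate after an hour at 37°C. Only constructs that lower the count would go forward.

Keep your dose, cell density and temperature, but give each construct four conditions: your Tris at pH 7.4 and 8.0, and 20 mM HEPES at both values. Your present cutoff could eliminate a working enzyme. Tris at pH 7.4 hides killing by ENDO-1252/KL9P that appears on switching to HEPES or raising the pH. This pattern is established for a single Enteritidis strain, without a confirmed explanation, so regard it as a risk to test for with Heidelberg.

Limit salt from the protein stocks, and set up an equal-volume storage-buffer control in every condition. Replace the one-hour plating with counts at 0, 3, 6 and 12 hours to catch slower killing. Express each result as the log drop from its own control, leaving out conditions where control cells die too.

Repeat positives with independent cultures, then try twofold doses from 2.5 to 40 µM, as the best may lie below the maximum. Send every confirmed killer on to formulation testing, and retire the rest with a record of the conditions used.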